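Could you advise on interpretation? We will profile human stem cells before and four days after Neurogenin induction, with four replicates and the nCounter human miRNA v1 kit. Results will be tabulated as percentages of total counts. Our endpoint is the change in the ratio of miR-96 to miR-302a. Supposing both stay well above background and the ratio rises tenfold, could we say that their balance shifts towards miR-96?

Percentages from a single detection platform make me pause, since any sequence it misses drops out of the denominator. That may well happen in your samples. This kit can fail to see miR-124 even where qPCR suggests it is the majority species, leaving the remaining neuronal percentages severalfold too high.

To mislead you, though, the faulty total must survive into your endpoint. Within each sample, both of your percentages have the same denominator, so it cancels when you divide them. Any constant difference between the two probes' efficiencies also cancels when you compare days.

You could therefore report a tenfold shift towards miR-96 relative to miR-302a. Calculate the log ratio in each sample, and test the difference between days across your replicates as usual.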